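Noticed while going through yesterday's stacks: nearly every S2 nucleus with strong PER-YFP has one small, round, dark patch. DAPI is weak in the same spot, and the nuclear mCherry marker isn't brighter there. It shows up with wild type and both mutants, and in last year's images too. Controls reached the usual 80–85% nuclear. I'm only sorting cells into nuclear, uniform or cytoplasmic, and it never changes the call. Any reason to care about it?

No, that's almost certainly the nucleolus, and it's a normal thing to see. S2 cells usually have one prominent nucleolus, which stains weakly with DAPI because it is mostly RNA and protein, with relatively little DNA. Many nuclear proteins are largely excluded from it, so it appears as a round hole in an otherwise bright nucleus. You notice it most with strong PER-YFP because that gives the best contrast.

Your other observations fit. The mCherry marker has no need to accumulate there, and finding the patch in wild type, both mutants and last year's images argues against anything specific to a mutation or to yesterday's preparation. With controls at the usual 80–85%, the assay is behaving.

There are only a few places where it could matter:

- When scoring by eye, count a bright nucleus with a dark nucleolus as nuclear. A slice straight through it can make the signal look like a ring, so check the neighbouring planes and the DAPI outline if a cell ever looks perinuclear.
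- If you later measure nuclear to cytoplasmic intensity ratios, including the patch will lower the nuclear mean a little. Either including or excluding it is reasonable, provided you treat every condition alike.
- If you automate the scoring, thresholding on DAPI may leave a hole in the nuclear mask. A fill holes step stops those pixels from being assigned to the cytoplasm.

I wouldn't spend an experiment confirming it. Should someone ask, the nucleolus is often visible as a dense round body in phase contrast or DIC, and fibrillarin staining would settle it. Save one clear example with your scoring criteria so the next person recognises it, and carry on with the same three categories.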